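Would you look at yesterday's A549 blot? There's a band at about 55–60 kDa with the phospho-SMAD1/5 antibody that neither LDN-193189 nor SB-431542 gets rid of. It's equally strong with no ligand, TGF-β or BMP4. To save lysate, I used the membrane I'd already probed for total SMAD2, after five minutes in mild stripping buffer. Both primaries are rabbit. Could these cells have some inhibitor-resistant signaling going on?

That band is most likely leftover total SMAD2 antibody, and I wouldn't read it as resistant signaling. SMAD2 runs at about 55 to 60 kDa, almost on top of SMAD1/5, and five minutes of mild stripping often leaves primary behind. Your anti-rabbit secondary would detect it again, giving an equal band regardless of ligand or inhibitor. Even the missing BMP4 response fits, if the old signal is masking it.

The cleanest fix is to run the same lysates on a fresh membrane and probe for phospho-SMAD1/5 first. About 15 to 20 µg per lane is usually enough, with primary overnight at 4 °C in 5% BSA/TBST. If lysate is tight, just run untreated, BMP4 and BMP4 plus LDN-193189. You should see a clear BMP4 response that LDN removes.

To check without spending lysate, repeat the same mild strip, reblock, apply secondary alone and image at the same exposure. A returning band confirms that antibody survives the strip, although a blank doesn't exclude yesterday's carryover, since you've now stripped twice. If there's no lysate left, strip in 2% SDS, 62.5 mM Tris pH 6.8 and 100 mM β-mercaptoethanol for 30 minutes at 50 °C in a hood. Wash thoroughly and confirm it's blank with secondary alone before reprobing, accepting that you may lose some phospho signal.

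If the flat band appears on a fresh membrane too, suspect nonspecific binding. Try another phospho-SMAD1/5 antibody alongside a known BMP-responsive lysate, such as BMP-treated C2C12. If that control works but your BMP4 lane shows no increase, check the ligand and that your lysis buffer had fresh phosphatase inhibitors.

In future, probe for phospho-proteins first and use duplicate gels for similarly sized SMADs. A mouse total antibody with the rabbit phospho antibody and two-color fluorescent detection would also save lysate and avoid stripping altogether.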